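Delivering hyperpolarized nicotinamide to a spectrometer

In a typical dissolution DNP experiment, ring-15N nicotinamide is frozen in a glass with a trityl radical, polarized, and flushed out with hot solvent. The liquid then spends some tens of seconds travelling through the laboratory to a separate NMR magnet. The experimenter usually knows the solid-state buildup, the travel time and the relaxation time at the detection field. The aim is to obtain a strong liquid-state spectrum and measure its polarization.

The most important choice is the pH during the journey. Neutral buffer looks adequate because the ring pKa is 3.35 and the high-field T1 exceeds ten seconds. At low field, however, T1 is indirectly estimated at only 2–3 s. The surviving fraction, exp(−t/T1), is then around a thousandth or less after 20 s. Proton exchange at the ring nitrogen is suspected but unproven.

The lifetime continues to lengthen many units above the pKa, so mild alkalinity gives only part of the benefit. Radical filtration, a transfer magnet and D2O all fail to save a neutral sample. In base, D2O performs worse than H2O.

1. Prepare the stock without base, which would gradually hydrolyze it to nicotinate. A trehalose glass with 29 mM trityl and 0.5 mM gadolinium is suitable.
2. Make the dissolution medium from ordinary water, 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH. Adjust it to pH 13.
3. Verify that the dissolved sample is at pH 12–13 and move it in that state. No protective additive or transfer magnet is required, and hydrolysis is slight over so short a time.
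4. Detect in base where possible. Otherwise, mix in pretitrated acid thoroughly at the magnet and acquire at once, since a few seconds in the stray field can cost most of the signal.
5. Follow the peak near 300 ppm with flip angle α and repetition time TR. Correct its decay using 1/T1 = 1/T1obs + ln(cos α)/TR, expecting roughly 30 s at 9.4 T.
6. When calculating polarization, include nicotinate, about 1.8 ppm upfield, in the thermal reference integral. It accumulates during long averaging.

The supporting evidence comes from one polarizer, and results elsewhere are mixed. Confirm the choice locally by measuring surviving signal across several pH values at a fixed transfer time.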